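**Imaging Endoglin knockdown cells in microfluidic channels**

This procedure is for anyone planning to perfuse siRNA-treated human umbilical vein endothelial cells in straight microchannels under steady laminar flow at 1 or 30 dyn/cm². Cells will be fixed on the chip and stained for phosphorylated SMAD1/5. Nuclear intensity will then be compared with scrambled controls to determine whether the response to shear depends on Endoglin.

Most people would begin with a short perfusion of starved cells. That yields dimmer knockdown nuclei, but suggests a requirement that isn't detectable in full medium.

1. Perfuse the main channels with 20% fetal calf serum and 50 µg/mL endothelial cell growth supplement, so that the answer doesn't rest on starvation.
2. Fix separate chips at 30 minutes and 24 hours. In this medium, knockdown markedly increases the late signal, which early fixation misses entirely.
3. Precede long runs at 30 dyn/cm² with a 2.5-hour ramp to let the monolayer adjust.
4. Keep well-fed static cultures of both groups for 24 hours. The rise may or may not need flow, so call it flow-dependent only if perfusion makes it greater.
5. Add 30-minute channels in 0.2% serum, with and without about 1 ng/mL BMP9, to distinguish ligand shortage from other effects of starvation.
6. Decide from the three early comparisons. A deficit in all of them supports an acute requirement regardless of medium. If BMP9 removes it, control ligand dose on future chips, and if only 20% serum does, keep perfusing with full medium.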